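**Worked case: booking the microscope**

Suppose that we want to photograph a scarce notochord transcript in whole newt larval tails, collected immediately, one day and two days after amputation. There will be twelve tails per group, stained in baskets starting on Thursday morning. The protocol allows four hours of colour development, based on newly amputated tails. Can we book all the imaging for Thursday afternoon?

The timetable comes from the samples that are easiest to enter. Reagents work their way into enclosed material slowly, so a deadline set by exposed material cuts the others short. An hour in acid suffices for fine cellulose powders but leaves some coarse ones undissolved, probably because of their dense packing.

The slow samples here are likely to be the stumps that have skinned over. Stopping on Thursday could record them as negative and suggest a decline that never occurred.

Base the schedule on a pilot with healed tails. Sealed Xenopus notochords can stay blank under fresh-cut conditions, yet stain after 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and about 24 hours in BM Purple with levamisole. Newts may differ, so try all three changes, monitoring tissue integrity and sense controls, and compare with hybridized sections. Provisionally book Friday, and allow extra time for the washes earlier in the week.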